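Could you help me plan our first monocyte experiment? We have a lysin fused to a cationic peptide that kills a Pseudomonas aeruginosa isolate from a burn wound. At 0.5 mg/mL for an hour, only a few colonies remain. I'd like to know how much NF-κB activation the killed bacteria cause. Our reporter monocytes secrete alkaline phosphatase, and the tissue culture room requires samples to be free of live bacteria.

Deal with those last colonies by raising the dose, treating longer or using fewer bacteria. Removing them with a filter could also remove your entire signal, perhaps by catching debris that the lysin has aggregated. That explanation is tentative and may not hold for every enzyme, so build in a check.

Treat washed cells in endotoxin-free buffer. Save whole lysate, briefly spun supernatant and a matched 0.22 µm filtrate. To document sterility, plate 100 µL of each, neutralizing leftover enzyme, and confirm that nothing grows overnight or longer at 37°C.

Mix each sample well and add 20 µL to 50,000 monocytes in 180 µL, with antibiotics your isolate is sensitive to. Run triplicate dilutions for 20 hours alongside buffer, enzyme alone, untreated culture filtrate and a known agonist, and check viability.

Express the results as fold over buffer. If the unfiltered signal is clearly raised and readings are linear, the filter's toll is (unfiltered − filtered) / (unfiltered − 1). Assess the spin similarly, and report the less processed fraction wherever activity drops.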